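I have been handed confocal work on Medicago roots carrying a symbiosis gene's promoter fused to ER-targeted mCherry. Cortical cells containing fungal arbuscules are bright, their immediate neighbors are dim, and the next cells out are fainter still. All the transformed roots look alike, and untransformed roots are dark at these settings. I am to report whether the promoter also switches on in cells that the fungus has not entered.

Before counting those neighbors, I need to know where their signal sits. This construct can also yield free mCherry, perhaps through an internal start codon or incomplete targeting. At about 27 kDa, it passes through plasmodesmata and could create exactly this pattern. Agreement among roots cannot exclude that, since they share the construct, and the dark controls address only autofluorescence.

I will take thin, highly magnified sections through the dim cells' nuclei, with the exposure set for those cells. A network and a ring around a dark nucleus will count as expression, allowing for protein inherited through division. A filled nucleus and cytoplasm, fading with distance from cells with ER signal, will count as probable import, although weak expression remains possible. Haze crossing cell walls suggests optical spillover.

The evidence for this artifact comes from Arabidopsis roots, so I should check it in Medicago. I will drive ER-targeted YFP from the same promoter. If the dim neighbors go dark at comparable sensitivity, their red signal was probably an artifact.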